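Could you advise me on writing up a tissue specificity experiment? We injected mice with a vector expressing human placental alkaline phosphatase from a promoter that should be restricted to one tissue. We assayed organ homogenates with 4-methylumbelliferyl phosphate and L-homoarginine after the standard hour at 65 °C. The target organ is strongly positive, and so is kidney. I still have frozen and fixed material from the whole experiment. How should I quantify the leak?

Assay kidneys from several vehicle-treated mice beside your treated kidneys, and stain your fixed material, before calling this a leak. Heat and L-homoarginine can leave considerable native phosphatase activity in mouse kidney, which makes background the likelier explanation. The evidence for this is modest and the enzyme is unidentified, so your own controls must set the baseline.

Calibrate against placental phosphatase standards and express the results per milligram of protein. For each organ, take the difference between the treated and vehicle means and give its confidence interval. When staining, include vehicle kidney and a tissue known to be positive.

If treated kidney exceeds vehicle and either staining or reporter mRNA backs that up, report the difference as renal expression. If both groups are comparably high and nothing stains, leave kidney out of the specificity comparison and say why, bearing in mind that high background can hide weak expression. If you cannot obtain the controls, describe kidney as undetermined. Signals in other organs still count wherever their vehicle controls are low.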